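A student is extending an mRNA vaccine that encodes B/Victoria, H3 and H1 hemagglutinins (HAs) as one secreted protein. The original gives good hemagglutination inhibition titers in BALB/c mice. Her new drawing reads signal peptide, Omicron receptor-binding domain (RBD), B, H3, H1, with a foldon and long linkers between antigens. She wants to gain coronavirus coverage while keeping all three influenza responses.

**What should she change?**

She should move RBD to the C-terminus, giving signal peptide, B, H3, H1, RBD. An antigen upstream of B HA can reduce titers against B and sometimes its neighbor.

**Won't the foldons and linkers protect B?**

She cannot count on them. Repeated foldons are workable connectors, but order still matters even with generous spacing.

**How can she check the choice?**

The supporting mouse evidence is narrow, so she should immunize with the revised and original fusions side by side and compare titers against every strain.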